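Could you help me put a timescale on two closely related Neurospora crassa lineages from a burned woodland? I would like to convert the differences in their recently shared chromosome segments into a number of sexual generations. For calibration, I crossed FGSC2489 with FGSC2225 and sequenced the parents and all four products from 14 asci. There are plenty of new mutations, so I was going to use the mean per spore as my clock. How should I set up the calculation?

Fix the calibration first, because that mean could make your lineages look twice as old. FGSC2225 is Mauriceville, which carries a mutant rid gene and performs little repeat-induced point mutation (RIP). RIP precedes nuclear fusion, and you should expect no rescue by FGSC2489. Your mean blends a genome gaining perhaps a hundred or more mutations per cycle with one gaining a few.

1. Trace every mutation to a parent through neighboring polymorphisms. Count 2:2 events once per ascus, and list 3:1 events apart.
2. Sort them into duplicates (over 65% identity across at least 100 bp in a self-alignment), 400 bp flanks, and everything else. Divide each count by the fraction of simulated mutations you recover there.
3. Divide each parent's corrected counts by 14.
4. Verify each parent's rid sequence and mutation pattern. An active genome has about nine in ten mutations in duplicates, predominantly strand-clustered C-to-T or G-to-A changes. Do check Mauriceville, as the evidence is narrow and its defect may be incomplete.
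5. Calibrate with the proficient parent's rates, without halving them. Give Mauriceville its own row.
6. Check rid in your woodland isolates and put each through a pilot cross. A proficient clock only suits proficient lineages, and being wild does not establish that.
7. For each sequence class, convert the rate to a per-base value, u. Estimate generations since separation as t = D/(2u), where D is the differences per base in that class. If you use coding sites, count their mutations directly, since a genome-wide average would run about ten times too fast.

Treat the date as rough. Repeats eventually run short of RIP targets, vegetative growth adds mutations at its own rate, and proficient strains differ widely. Calibrate with several crosses and carry their spread into your interval.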